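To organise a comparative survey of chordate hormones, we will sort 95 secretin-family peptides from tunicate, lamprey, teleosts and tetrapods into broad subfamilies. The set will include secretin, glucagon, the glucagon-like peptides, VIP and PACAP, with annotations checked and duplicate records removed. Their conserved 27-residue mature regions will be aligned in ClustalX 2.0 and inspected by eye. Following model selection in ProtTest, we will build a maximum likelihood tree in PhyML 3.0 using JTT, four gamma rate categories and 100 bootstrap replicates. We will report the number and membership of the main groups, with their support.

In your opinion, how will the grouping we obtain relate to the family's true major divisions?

Twenty-seven residues carry limited information, so another model, tree-building method or nucleotide alignment could rearrange weak branches. To alter the broad grouping, however, it would have to override the residues shared within each subfamily. These peptides align almost without gaps, and the contrast between PACAP/VIP and glucagon-type sequences spans multiple positions. Amino acids also suit this depth, where synonymous sites are largely saturated.

Expect modest bootstrap values at deep nodes, and uncertain placement of secretin and divergent tunicate peptides, which your reported support will convey. The main grouping should nevertheless reflect the family's real major division, between a PACAP/VIP-like group and a group containing glucagon and the glucagon-like peptides.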